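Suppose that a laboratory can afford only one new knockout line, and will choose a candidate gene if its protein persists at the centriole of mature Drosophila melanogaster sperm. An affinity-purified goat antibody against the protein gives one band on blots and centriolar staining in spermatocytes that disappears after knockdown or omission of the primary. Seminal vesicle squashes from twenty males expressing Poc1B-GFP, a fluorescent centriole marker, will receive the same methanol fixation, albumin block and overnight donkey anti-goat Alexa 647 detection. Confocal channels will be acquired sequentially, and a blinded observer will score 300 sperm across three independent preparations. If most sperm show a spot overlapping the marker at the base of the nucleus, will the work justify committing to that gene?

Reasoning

Light from Poc1B-GFP is unlikely to create the spot, because GFP and Alexa 647 are far apart spectrally and you acquire them sequentially. Chance overlap is also a poor explanation. The centriole occupies a tiny area, so scattered specks would not land on it in most of 300 sperm across three preparations, and blinding limits generous scoring.

The harder question is whether antibody at that position means your protein is there. Your knockdown and omission controls establish specificity in spermatocytes, but a mature sperm is a very different specimen. It has discarded most of its cytoplasm, remodeled its centrioles and packed them against a highly condensed nucleus. That compact junction could retain the primary or secondary antibody nonspecifically, particularly overnight, or present a cross-reacting protein absent from spermatocytes. Albumin does not exclude either possibility. Nor does a single band, since a blot tests denatured proteins and can miss one confined to a tiny structure. Such binding would recur at the same place in nearly every sperm, so replication and blinding would faithfully confirm it.

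Dense packing could also keep antibody away from protein that is present. That would make a negative result inconclusive, but it would not undermine the positive result you are asking about.

To distinguish persistence from background, you need the spot to depend on your protein in mature sperm themselves. Binding by the secondary would survive omission of the primary, while cross-reaction by the primary would survive depletion of the target. A true signal should fade in both cases.

As it stands, the work would not justify spending your only knockout. I cannot tell you that the spot will be false, but I am confident these controls would not reveal it if it were. Run two additional sets of seminal vesicle squashes with identical staining and imaging, one without primary and one from knockdown males. Commit to the gene only if the spot disappears in the first and clearly weakens in the second.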